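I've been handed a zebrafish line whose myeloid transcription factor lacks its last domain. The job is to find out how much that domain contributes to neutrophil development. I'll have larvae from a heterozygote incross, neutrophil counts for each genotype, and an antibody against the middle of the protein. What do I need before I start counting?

I need protein levels first. In mouse pro-B cells, homozygous Pax5 deletions removing CRD1 raise protein two- to threefold, so homozygote counts could understate a domain's importance. Placing those deletions over a null brings protein nearer normal and worsens the defect. Excess protein probably compensates, although a single copy might exaggerate the damage.

That isn't established in fish, so I'll stain stage-matched mutant and wild-type cells together. Unchanged protein means homozygotes will do. If it's roughly doubled or more, I'll count Δ/−, Δ/Δ, +/− and +/+ together and report both mutant doses with their protein levels.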